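The thread in today's reading is that a signal can stay high when the thing it supposedly measures is nearly absent, because something else keeps it up.

Yeast vesicles with no phosphatidylserine still glow with a probe for that lipid, for reasons unknown. A nearly complete loss therefore looks like a modest dip. The fix is to subtract the glow of a strain that cannot make it, grown in the same medium.

Calipers around a mouse's cheek tumour take in muscle as well, so a barely existent tumour gets a sizeable volume. Blinding and repetition leave that bias intact, and it takes imaging to get a useful baseline. Each method has a floor that passes for signal.

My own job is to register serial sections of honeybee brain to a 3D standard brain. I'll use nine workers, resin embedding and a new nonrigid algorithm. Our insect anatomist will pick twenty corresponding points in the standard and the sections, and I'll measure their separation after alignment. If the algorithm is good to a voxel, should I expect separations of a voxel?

This score wouldn't reach zero even for a perfect method. With such a floor, the smaller the true quantity, the worse the exaggeration. Her pointing error stands where the stray glow and the muscle stood, so I expect larger separations, and could wrongly decide that the algorithm falls short.

In mouse hindbrain the expert can be off by several times as much as the software. For bees I can only suspect it, and a second round of marking would preserve her habits. I'll slice the standard brain digitally, deform it by known transforms, and give it both to her, blind, and to the algorithm. Then I'll tabulate annotator, algorithm and combined errors beside the real separations. I won't borrow the vesicle subtraction, since the difference would be noisy and simulated sections aren't real ones.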